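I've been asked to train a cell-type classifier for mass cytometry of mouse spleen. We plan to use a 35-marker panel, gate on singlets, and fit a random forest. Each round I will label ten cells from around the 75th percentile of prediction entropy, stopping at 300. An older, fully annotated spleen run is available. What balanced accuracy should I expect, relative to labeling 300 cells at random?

The selection rule takes a thin slice partway up a ranking, every time. That sounds like a blend of targeted and random sampling, but it may have the strength of neither. Targeting reaches the extreme cases. A random draw covers everything, and even puts a quarter of its picks in the top quarter. A slice gives up both the extremes and the breadth.

My ranking is entropy, and the cells I'd keep passing over probably include the rare subsets and difficult boundaries. In doublet-filtered single-cell expression data, selection around the 75th percentile consistently does worse than random, although that explanation for it is untested. Cytometry measures different features, so I can only suspect the same ordering. Still, I shouldn't promise a modest gain when I may get a loss, and then blame the panel.

I'll let the singlet gate deal with doublets and plan to label the ten highest-entropy cells each round, rejecting individually any that look like artifacts. Before committing, I'll replay three rules on the older run: highest entropy, 75th percentile and random. Each gets 300 labels over about ten train-test splits, scored by held-out balanced accuracy. If the pattern carries over, highest entropy should come first and the percentile rule last.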